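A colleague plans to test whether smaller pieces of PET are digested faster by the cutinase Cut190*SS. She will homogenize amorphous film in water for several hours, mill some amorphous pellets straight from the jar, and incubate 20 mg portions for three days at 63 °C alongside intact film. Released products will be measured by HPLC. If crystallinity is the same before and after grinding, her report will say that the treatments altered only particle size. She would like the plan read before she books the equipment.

The crystallinity check cannot support that sentence. The noncrystalline part of PET consists of a mobile amorphous fraction (MAF) and a rigid amorphous fraction (RAF). Prolonged homogenization of amorphous film in water lowers MAF and raises RAF without significantly changing crystallinity, so her check would pass a material whose physical state had changed. She should measure all three fractions as follows.

1. Keep some unground film and pellets, so that each product can be compared with its own source.
2. Calibrate a differential scanning calorimeter for heat capacity, and run dry, weighed samples of the ground and unground materials.
3. Use the first heating, since melting erases the history of the grinding.
4. Measure the height of the heat-capacity step at the glass transition, ΔCp, along with the melting enthalpy ΔHm and the cold-crystallization enthalpy ΔHcc, all per gram.
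5. Calculate crystallinity as Xc = (ΔHm − |ΔHcc|)/(140 J/g), then MAF = ΔCp/(0.405 J/(g·K)) and RAF = 1 − Xc − MAF.

Only mobile material contributes to the step. A smaller step at the same crystallinity therefore means that some of it has become rigid. These values describe her substrate and are no reason to discard a batch, because it is not established that the shift makes homogenized film less degradable.

The pellets need one further change, which is to pre-freeze them in liquid nitrogen before milling. Without that, they stay noncrystalline but gain RAF, and under her assay conditions she should expect about as much degradation as with unground film, or roughly half that of pre-frozen powder. That gap is between powders from different mills, so surface area could also explain it.

The plan should go ahead with pre-frozen pellets and with all three fractions reported for every substrate, including the pre-frozen one, in place of the claim about particle size.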